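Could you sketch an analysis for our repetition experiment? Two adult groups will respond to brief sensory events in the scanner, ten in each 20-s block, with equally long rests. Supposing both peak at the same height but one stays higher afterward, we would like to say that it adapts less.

That group might adapt less, have shallower undershoots after each event, or both. When responses add linearly at your timing, undershoots accumulate, shifting the plateau while largely sparing the peak.

Compare the groups at 4–6 s, 12–20 s and 26–30 s from block onset. If the last window, the offset, differs, begin by retesting the plateau in offset-matched subgroups. A persisting gap could reflect leftover undershoot differences alone or some contribution from adaptation, and the latter is likelier. With comparable peaks, report probable adaptation only if offsets agree or the gap persists.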